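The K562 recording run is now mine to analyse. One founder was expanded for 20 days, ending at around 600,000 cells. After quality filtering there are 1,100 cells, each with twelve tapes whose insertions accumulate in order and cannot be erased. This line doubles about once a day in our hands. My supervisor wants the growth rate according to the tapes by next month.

I'll estimate the branching order and the dates in a single SciPhy analysis in BEAST 2. Each tape gets its own editing rate, insertions get unequal probabilities, and the origin stays at 20 days. That should take roughly a fortnight.

The shortcut I must avoid is handing the editing model an unchangeable UPGMA topology to date, since growth can come out over twice too high. An ancestor can hold only the leading edits that all its descendants share, so wrongly grouped cells may make divisions look very early. That explanation is untested.

Should computing time run out, I'll take UPGMA on order-aware distances, stretch it uniformly to a height of 20 days, and fit a birth-death-sampling model, noting that its interval ignores tree uncertainty.

I'll leave the sampling fraction free, because imposing 1,100/600,000 can shift the answer, and keep that setting for a side run. I'll report birth minus death, r, with its interval. As this guidance has had little validation, I want exp(20r) near 600,000 and ln(2)/r near one day.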